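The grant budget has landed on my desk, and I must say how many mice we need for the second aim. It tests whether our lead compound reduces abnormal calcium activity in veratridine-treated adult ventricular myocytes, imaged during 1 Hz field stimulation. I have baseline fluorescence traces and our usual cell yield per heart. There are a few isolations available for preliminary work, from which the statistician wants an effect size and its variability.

Most people would first run the pilot at a published micromolar dose. I would probably get hypercontracted cells, no rescue, and a meaningless animal estimate. Those doses suit clamped, dialyzed cells. Beating cells compound a slight sodium leak into a large calcium load and may need less than a hundredth as much.

Dose finding therefore comes before arithmetic. I will try 20 nmol/L, anticipating off-beat transients within minutes, then decrease it if cells deteriorate or nudge it up if none appear. Support for that figure is slim, so I will check across our hearts that events continue and cells finish the protocol.

At the chosen dose, I will record baseline, veratridine, added compound, and compound withdrawal, each lasting over two minutes, and count unstimulated peaks over the last 50 seconds. The effect is 1 − (mean count with compound)/(mean count with veratridine only). The statistician will get paired counts grouped by mouse, plus the fraction of cells completing the run. We should budget for partial suppression.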